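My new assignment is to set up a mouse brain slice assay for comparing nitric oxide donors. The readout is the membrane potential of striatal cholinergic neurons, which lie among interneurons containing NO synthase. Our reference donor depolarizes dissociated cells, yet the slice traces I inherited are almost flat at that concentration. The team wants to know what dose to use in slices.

Before raising the dose, I need to know whether these cells have any room left to respond. Their neighbors may release enough NO to saturate the pathway, in which case even an excellent donor would look inactive.

I will keep the concentration fixed and inhibit NO synthase in half the slices, leaving the downstream machinery working. The rest get vehicle for a matching period. I will try progressively longer incubations until any restored response plateaus. For each cell, I will subtract the starting voltage from the voltage between spikes at 30 seconds and 3 minutes after donor, then compare groups.

If inhibition brings back something like the dissociated response, pretreatment belongs in the assay. I would also expect a more negative resting potential with either the inhibitor or an NO scavenger. Otherwise, I will investigate incomplete inhibition, penetration, opposing synapses, and dissociation effects.

The support I know of is sparse and comes from snails. Our perfusion might wash NO away, so I cannot assume saturation.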